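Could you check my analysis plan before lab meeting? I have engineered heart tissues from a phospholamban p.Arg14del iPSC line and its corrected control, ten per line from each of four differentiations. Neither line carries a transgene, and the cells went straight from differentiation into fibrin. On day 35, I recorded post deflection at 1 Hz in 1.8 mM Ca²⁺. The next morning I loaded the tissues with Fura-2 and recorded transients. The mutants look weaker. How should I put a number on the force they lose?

You can compare the two lines directly. The situation that calls for more care is one in which tissues express a Ca²⁺ sensor such as GCaMP throughout culture. Weeks of added buffering can relieve a Ca²⁺-handling defect while weakening controls, so the deficit looks too small. Your tissues matured without a sensor, and Fura-2 went in the day after you measured force. It cannot have affected those readings.

1. Convert deflection to active force using the post stiffness, and confirm that every tissue followed the pacing.
2. For each differentiation, calculate R = mean mutant force / mean control force. The fractional deficit is 1 − R.
3. Model log force by genotype, accounting for batch, to obtain a confidence interval. Treat the four differentiations as your independent repeats.
4. Plot the absolute forces by batch beside the overall estimate.

For the transients, check that loading was comparable between lines, since Fura-2 buffers Ca²⁺ while it is present. Then report the force deficit as measured. You need no additional tissues for this question.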